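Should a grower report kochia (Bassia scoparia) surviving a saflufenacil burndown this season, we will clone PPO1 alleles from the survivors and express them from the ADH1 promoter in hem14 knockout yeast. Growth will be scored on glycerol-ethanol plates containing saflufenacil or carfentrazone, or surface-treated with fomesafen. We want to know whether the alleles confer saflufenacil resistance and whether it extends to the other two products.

We will first set each herbicide's plate pH using wild type, since a common pH can hide resistance differences. Saflufenacil is stronger at pH 3 than at pH 6, with uptake, stability, solubility and efflux all candidate explanations, whereas carfentrazone is stronger at pH 6. We will use 500 µM saflufenacil and 100 µM carfentrazone at their better pH, both effective if perhaps generous doses. Surface-applied fomesafen fails at both values despite inhibiting the enzyme. Alleles will be scored only where wild type is suppressed, and all other comparisons will move to enzyme or plant assays.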